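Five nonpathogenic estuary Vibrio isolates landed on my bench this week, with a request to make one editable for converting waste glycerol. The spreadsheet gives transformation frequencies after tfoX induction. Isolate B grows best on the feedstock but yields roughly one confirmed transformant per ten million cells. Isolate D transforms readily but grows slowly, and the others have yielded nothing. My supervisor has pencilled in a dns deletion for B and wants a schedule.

The first slot should go to a plasmid carrying tfoX followed by qstR in one inducible operon. B can evidently integrate DNA, but TfoX alone may leave it without enough QstR to express its uptake machinery fully. A chromosomal deletion would be slow in such a poor recipient and would miss that cause.

All five get the pair, tfoX only, or empty vector, with D as my benchmark. Each replicate receives 300 ng of donor bearing that isolate's own 3 kb flanks. I'll compare log frequencies, taking frequency as resistant colonies over viable cells, and enter empty plates as less than one over the number screened.

B could improve a hundredfold, though the evidence is too slight to promise it. D probably won't change much, and I am not counting on the other three.

Should B stay poor, a LuxR-responsive reporter comes next, with luxO deletion only if dense cultures are dim. That would mean retesting growth and glycerol conversion. The dns deletion returns to the schedule if competence transcripts induce normally. Multiplex work waits until I have measured co-transformation of an unmarked edit.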